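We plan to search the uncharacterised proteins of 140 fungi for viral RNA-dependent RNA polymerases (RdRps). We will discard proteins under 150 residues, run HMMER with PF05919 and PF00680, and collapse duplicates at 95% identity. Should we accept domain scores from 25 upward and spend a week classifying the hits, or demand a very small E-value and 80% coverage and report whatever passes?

Your second option lets the name of a model stand as the identity of everything that matches it well. But a score measures resemblance to the examples used in building the model. If some belonged to another family, members of that family are good matches too, and raising the bar need not remove them.

The alignments behind your two profiles have included reverse transcriptase (RT) relatives, such as maturases and group II intron proteins. RTs are distant homologues of RdRps and abound in genomes, so even a long, strong match does not establish viral origin. A broad, permissive search can overcount about tenfold. The RT share among very strong hits is unknown, so your strict list could still credit fungi with viruses they never had.

Take the first option, and begin the week by building a tree from each profile's source alignment. Identify RdRp and RT groups from members of established function. If both occur, build a profile from each, score every hit against both, and keep those with the higher bit score against RdRp. Run known RTs and RdRps withheld from profile building to decide which margins are too close to call. If your release is clean, skip the split but still compare against RTs.

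Then exclude proteins with a strong BLAST match to RT or an RT-like PalmScan core. Report only those with at least two further kinds of support, such as a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp.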